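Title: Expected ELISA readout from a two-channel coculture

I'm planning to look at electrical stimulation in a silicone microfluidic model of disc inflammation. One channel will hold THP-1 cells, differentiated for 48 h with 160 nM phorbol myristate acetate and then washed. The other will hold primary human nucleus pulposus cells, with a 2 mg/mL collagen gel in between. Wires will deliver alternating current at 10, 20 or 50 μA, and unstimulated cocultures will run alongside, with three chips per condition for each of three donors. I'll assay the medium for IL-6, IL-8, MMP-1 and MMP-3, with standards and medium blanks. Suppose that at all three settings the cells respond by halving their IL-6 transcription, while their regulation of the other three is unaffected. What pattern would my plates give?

I'll start at the source, where halving IL-6 transcription should roughly halve its synthesis once the existing message has decayed. That message is short-lived, and the protein is secreted with little storage, so the lag should be a few hours at most. The medium keeps whatever was released earlier, though. If a quarter of the control total were made before the response took hold, I would read about 63% of control. Changing the medium when stimulation starts and collecting over a day or so would keep that effect modest.

Next I wonder whether the current could kill the cells producing these proteins. Mimicking the drop would take the loss of roughly half the producers, which should pull down IL-8 and the MMPs too. Assuming a channel resistance of tens of kilohms, 50 μA dissipates only around 0.1 mW, and balanced alternating current through inert wires limits electrolysis. Substantial death seems unlikely, and an endpoint live/dead stain would show any damage near the wires.

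After secretion, some protein will stay behind. Silicone adsorbs a little, IL-8 can stick to matrix, and both MMPs can bind collagen. Those losses lower the absolute concentrations, but the unstimulated chips have the same surfaces and gel. To change the pattern, the current would have to alter recovery substantially, and an alternating field produces essentially no net protein transport. Similar fractions should therefore reach the plate, provided I sample the same channel and volume each time.

I would expect IL-6 to be lower by a similar amount at 10, 20 and 50 μA, approaching half the unstimulated value after blank subtraction, or somewhat above half with a short collection. IL-8, MMP-1 and MMP-3 should stay near control levels. With samples diluted into the standard range, the plates should show a selective IL-6 reduction with no dose trend.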